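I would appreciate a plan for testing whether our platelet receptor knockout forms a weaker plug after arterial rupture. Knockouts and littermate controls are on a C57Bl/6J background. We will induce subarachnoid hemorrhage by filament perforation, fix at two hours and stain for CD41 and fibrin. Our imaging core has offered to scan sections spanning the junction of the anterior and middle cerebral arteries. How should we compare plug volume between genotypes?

Extend your specimen back to the carotid canal, cutting the artery flush with the inner opening while you can see it. Keep the entire intracranial internal carotid and the beginnings of both branches. In C57Bl/6 mice, most tears appear to lie proximally, near a sharp bend that the filament probably cannot follow. Scanning only the junction could have you measuring blood that spread there, or scoring an uncollected plug as a failure to clot.

This location rests on limited evidence and varies between animals. Check it in freshly euthanized mice of both genotypes by advancing your filament about 2 mm past resistance, leaving it there and exposing its exit.

For the experiment, section from the proximal end and find a breach flanked by intact vessel. If there is none, or it meets the cut edge, inspect the stump in the skull. Never enter an unfound tear as zero volume.

Then, blind to genotype, sum the CD41-positive plug areas and multiply by the section spacing. Compare one volume per mouse, and report puncture sites and unfound tears for each genotype.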